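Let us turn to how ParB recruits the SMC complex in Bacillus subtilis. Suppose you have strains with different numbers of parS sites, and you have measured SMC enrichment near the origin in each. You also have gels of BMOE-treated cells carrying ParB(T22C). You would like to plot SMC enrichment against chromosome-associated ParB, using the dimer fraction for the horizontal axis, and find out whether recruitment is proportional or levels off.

Your conclusion about SMC depends on that horizontal axis, and these gels cannot supply it. Even with every parS site present, the cellular dimer is barely detectable, apparently because much of the localized ParB has an open gate. Your points would bunch near zero, and you might decide that a trace of ParB recruits all the SMC. With E78Q they would bunch at high values, because it closes largely without parS.

So rebuild the axis using hydrolysis-proficient cells. Perform ChIP-qPCR with anti-ParB serum, measuring recovery over input at each parS site, its flanks and a distant locus. Take a strain lacking parS as your baseline. Then obtain totals by ChIP-seq, ideally with a spike-in, summing background-subtracted signal across the full width of each enriched region. Check the order of the strains by imaging the fraction of ParB in foci.

Now plot SMC against that relative occupancy, matching the regions measured, and compare a line with a saturating curve. Do not substitute site number, which has no established calibration to ParB amount.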